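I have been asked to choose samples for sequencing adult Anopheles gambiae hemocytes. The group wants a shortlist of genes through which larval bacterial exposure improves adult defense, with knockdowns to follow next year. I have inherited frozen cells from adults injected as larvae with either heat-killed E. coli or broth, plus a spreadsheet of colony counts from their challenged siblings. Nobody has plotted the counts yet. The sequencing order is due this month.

Before looking for genes behind protection, I need protected mosquitoes. I will plot those counts by sex, but I expect overlap. Killed E. coli tends to do no more than the needle, perhaps because the stimulus is gone before adulthood. Sequencing these samples could spend our budget on animals that lack the trait.

I should therefore raise a new cohort and give early fourth instars live, tetracycline-sensitive E. coli, about 34,000 colony-forming units in 69 nL. Beside them I want untreated, broth and heat-killed groups, plus 1 µm carboxylate-modified beads at 0.2% solids. The case for persistence is slim, and beads let me test a durable stimulus without infection.

I will challenge some five-day-old adults with resistant E. coli and plate them individually on tetracycline after 24 hours. I will order libraries only once protection repeats across three trials, looking for loads to drop by half or more.

I also need unchallenged siblings for hemocyte counts and antibiotic-free plating. Lingering bacteria or extra hemocytes would mean that our shortlist may reflect continuing activation, so I could not call these memory genes.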